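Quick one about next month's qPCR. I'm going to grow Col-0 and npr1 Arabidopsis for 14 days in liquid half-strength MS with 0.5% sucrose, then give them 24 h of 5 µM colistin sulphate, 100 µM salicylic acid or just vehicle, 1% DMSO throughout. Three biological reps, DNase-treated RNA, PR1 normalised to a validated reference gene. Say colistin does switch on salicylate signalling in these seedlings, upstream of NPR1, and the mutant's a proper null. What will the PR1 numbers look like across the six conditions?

PR1 is normally barely expressed, and its induction by salicylate depends strongly on NPR1. A compound acting upstream should therefore share that dependence.

Colistin is membrane-active, so injury could conceivably distort the readout. However, 5 µM is only about 6 to 7 µg/mL, and plant membranes lack the lipopolysaccharide that makes bacteria so sensitive. Changing the pattern would require extensive cell death or strong NPR1-independent induction, and neither is likely at this dose. Mild injury that triggered salicylate signalling would still give the predicted result. The 1% DMSO may cause slight stress, but it is matched throughout.

With Col-0 vehicle set to 1, Col-0 given salicylic acid should rise strongly, roughly tens to hundreds of times or more. Col-0 given colistin should also rise clearly, perhaps tenfold to a hundredfold, although the premise does not fix its size relative to salicylic acid. In npr1, vehicle should sit around or below 1, and both salicylic acid and colistin should leave PR1 near that low level, with any residual induction far below wild type. All six values are best expressed against Col-0 vehicle, because a near-undetectable mutant baseline can make trivial changes look large.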